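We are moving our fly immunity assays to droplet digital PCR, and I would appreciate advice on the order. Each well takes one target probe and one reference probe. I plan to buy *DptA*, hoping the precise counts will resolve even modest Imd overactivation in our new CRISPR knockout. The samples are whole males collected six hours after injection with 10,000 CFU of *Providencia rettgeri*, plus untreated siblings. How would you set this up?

Order *Attacin D* (*AttD*) as your main probe. Under this challenge, Diptericin abundance can stay at infected wild-type levels after a negative regulator is lost, and precise counting cannot recover a difference that the RNA lacks. *AttD* can climb higher and relies only on Imd in this infection.

1. Divide *AttD* concentration by reference concentration in each well, then divide by the infected wild-type mean. Run the untreated siblings too.
2. Add *Defensin* wells for a hint about mechanism. Increases in both targets fit general pathway restraint. An increase in *AttD* alone suggests a repressor of Relish-only transcription, whose loss is masked at *Defensin* by Toll input.
3. Infect *pirk* mutants in parallel. The evidence covers few regulators and labs disagree, so establish that your probe detects their excess response. Otherwise, try another transcript or a lower dose.
4. Confirm any phenotype by rescue.

Pathway dependence varies with the challenge. Before using another, look for targets whose induction vanishes in *Relish* mutants but survives in *spätzle* mutants.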